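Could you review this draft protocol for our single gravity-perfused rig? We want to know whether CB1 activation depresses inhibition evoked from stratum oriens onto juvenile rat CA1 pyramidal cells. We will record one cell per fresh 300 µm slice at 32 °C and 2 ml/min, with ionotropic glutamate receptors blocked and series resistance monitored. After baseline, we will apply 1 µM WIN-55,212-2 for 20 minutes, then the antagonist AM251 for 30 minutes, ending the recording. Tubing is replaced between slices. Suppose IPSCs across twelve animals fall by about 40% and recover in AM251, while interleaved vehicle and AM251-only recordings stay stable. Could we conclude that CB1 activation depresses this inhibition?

The most plausible way for this result to mislead you is that WIN depresses IPSCs through something other than CB1, and the recovery simply reflects its removal when you switch solutions. WIN also activates CB2 and can inhibit calcium channels directly. However, direct channel block matters mainly at concentrations above yours, and WIN is so lipophilic that its effects usually wash out of slices slowly and incompletely. Recovery within 30 minutes in a CB1-selective antagonist is therefore much better explained by antagonism. CB1 is also abundant on the terminals of CCK interneurons, and a partial depression is what you would expect when stimulating a mixture of these and insensitive axons.

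Alternatively, AM251 could increase IPSCs independently, by relieving endocannabinoid tone or acting on GABA-A receptors, and so mimic a reversal. Your stable AM251-only recordings argue directly against that. Rundown or deteriorating access would not explain a fall that reverses on cue, particularly with series resistance monitored and vehicle recordings stable. Blocking ionotropic glutamate receptors also removes the possibility that WIN merely reduces the fast excitatory recruitment of interneurons.

Carryover deserves thought on a single rig, because both drugs stick to plastic. But you replace the tubing and use a fresh slice for each cell. Any antagonist left in the chamber would tend to shrink the WIN effect, while residual agonist should show up as drift in the vehicle recordings or an increase in AM251 alone. Neither would manufacture the pattern you describe, and twelve animals make an idiosyncratic preparation an unlikely explanation.

So yes, with those results you could conclude that CB1 activation depresses inhibition evoked from stratum oriens onto these cells. The risk of a false attribution is small, and I would run the protocol as drafted.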